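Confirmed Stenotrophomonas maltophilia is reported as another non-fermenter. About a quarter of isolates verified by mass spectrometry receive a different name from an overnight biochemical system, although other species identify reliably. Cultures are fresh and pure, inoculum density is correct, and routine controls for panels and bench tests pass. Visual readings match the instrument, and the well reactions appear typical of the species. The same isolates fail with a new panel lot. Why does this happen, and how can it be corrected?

The likeliest cause is the oxidase result entered alongside the panel. S. maltophilia is traditionally listed as oxidase negative, but some isolates can read positive with one product and negative with another, and some are truly positive. If the database expects a negative, that one entry can outweigh typical well reactions and produce another name, such as Burkholderia cepacia. This would explain why clear-cut controls pass and the same isolates fail with each panel lot.

The quickest check is to compare the recorded oxidase results of the correctly and incorrectly named isolates. Then re-enter the failed profiles in a test record, changing only the oxidase to negative. If they become S. maltophilia, you have traced it to the oxidase entry without using another panel. Next, test them with your product and another manufacturer's, from the same overnight blood agar culture, since repeating with one product cannot reveal its bias.

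The correction depends on what you find:

- If the second product reads negative and passes its controls, record both readings and recalculate the identification with the wells unchanged. Before switching, verify it on confirmed S. maltophilia isolates, ideally ten or more, and keep a discordant one for checking new lots. Until then, confirm positives with the second product.
- If the isolates are positive with both products, the database probably doesn't allow for such strains. Keep the true result on record, confirm by mass spectrometry and write the exception into your SOP. Don't enter negative routinely, because that would misidentify other non-fermenters.
- If the colour appears only late, the test is being overread, which strong positive and negative controls won't reveal. Repeat from 18 to 24 hour growth on a non-selective medium such as tryptic soy agar, using a plastic loop and the reagent's stated time limit, often 10 to 30 seconds.
- If oxidase makes no difference, or your system doesn't use it, the database probably covers these biotypes poorly. Compare the profile codes for a shared difference, check for a software update and send the manufacturer the profiles with their confirmed identities.

Meanwhile, confirm any non-fermenter that is carbapenem resistant but co-trimoxazole susceptible by mass spectrometry, whatever its oxidase result. Where that is unavailable, positive DNase (held for up to 72 hours), lysine decarboxylase and strong maltose oxidation support S. maltophilia, with DNase helping to separate it from B. cepacia. Review any susceptibility reports issued under the wrong name too, because the breakpoints and intrinsic resistance rules differ.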